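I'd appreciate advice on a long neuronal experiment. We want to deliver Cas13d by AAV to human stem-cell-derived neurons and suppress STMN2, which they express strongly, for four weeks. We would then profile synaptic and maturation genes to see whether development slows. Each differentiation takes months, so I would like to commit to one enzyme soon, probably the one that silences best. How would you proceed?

Lead with hfCas13d, even for slightly less silencing. Against abundant targets in transfected 293FT and neuro-2A cells, it changes far fewer genes than DjCas13d, which typically changes hundreds despite intact rRNA. Such effects could mimic delayed maturation. Experience varies among labs, and neither enzyme can be presumed clean in your neurons. Pilot both by AAV for the full four weeks, measuring knockdown and separately expressed, untargeted mCherry against each enzyme's control guide. Commit to hfCas13d if it silences enough and dims mCherry no more; otherwise, let RNA-seq of both decide.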